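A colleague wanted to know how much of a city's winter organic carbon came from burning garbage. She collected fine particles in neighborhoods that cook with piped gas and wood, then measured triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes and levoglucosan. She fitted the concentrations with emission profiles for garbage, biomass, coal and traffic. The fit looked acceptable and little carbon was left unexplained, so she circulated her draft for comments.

Add natural gas to the base run, although it has no unique tracer. Its emissions can be so PAH-rich that other sources need far more carbon to replace them. Triphenylbenzene is just one weighted constraint and cannot hold garbage still. Omitting gas worth 1–2% of organic carbon can raise garbage by roughly half and shrink the unexplained remainder while hardly moving R² or χ². Neither reassuring feature therefore validates the draft. Evidence for that size is limited, so compare every source with and without gas, changing nothing else, and report the range.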